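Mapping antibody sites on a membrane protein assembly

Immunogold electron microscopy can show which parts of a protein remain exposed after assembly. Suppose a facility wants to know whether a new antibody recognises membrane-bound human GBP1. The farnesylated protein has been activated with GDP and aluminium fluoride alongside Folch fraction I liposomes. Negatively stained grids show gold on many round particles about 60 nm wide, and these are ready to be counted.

Before counting, remake the specimen with brain polar lipid extract, or with Folch containing 25% cholesterol. On plain Folch, GBP1 mostly buries its farnesyl groups in free discs and stacks, so the gold probably marks protein with no membrane beneath it. Negative charge does not ensure binding, and supplementing with phosphatidylserine or PI(4,5)P2 will not help. Score only gold on a fringe, about 28 nm thick, that follows a vesicle. Because findings differ between laboratories, confirm in an antibody-free sample that protein-to-lipid FRET rises on activation with your own lipids.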